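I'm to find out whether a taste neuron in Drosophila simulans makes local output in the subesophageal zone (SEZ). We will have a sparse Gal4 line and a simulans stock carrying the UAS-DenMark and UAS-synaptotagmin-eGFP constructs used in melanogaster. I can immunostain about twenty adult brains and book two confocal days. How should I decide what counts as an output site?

Any scoring rule will depend on the label being made only where I ask for it. But I have no measurement of the resting state, and things left switched off often tick over enough to be detected.

I'm reminded of reaching experiments in which people are asked to drop their deliberate aiming so that unconscious learning can be measured. They probably keep some, and it gets recorded as unconscious learning. My equivalent would be neighbouring cells making a little GFP without Gal4. I'd record their terminals as my neuron's, and might even announce a species difference.

In melanogaster, the double reporter can give aberrant green SEZ staining with unrelated drivers, probably for that reason. It's a qualitative observation, and only grounds for suspicion in simulans. Still, a sparse driver and twenty matching brains couldn't exclude it.

So I'll cross our reporter to simulans without Gal4, and include those progeny in each staining batch and confocal day at identical settings. I'll map the arbor separately with a membrane marker. A punctum will count only if it follows a branch in single sections and clearly exceeds the controls at that spot. Until then, local output stays unproven.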